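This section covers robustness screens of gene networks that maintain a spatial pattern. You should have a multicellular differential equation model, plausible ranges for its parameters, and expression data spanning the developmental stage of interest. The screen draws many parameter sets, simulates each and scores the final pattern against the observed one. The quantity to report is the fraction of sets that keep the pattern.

1. List the regulators already expressed when the simulation begins. Zeroing them creates an artificial delay during which cells can commit to the wrong fate, so success can be understated severalfold.
2. For every parameter set, isolate their subnetwork in one cell, switch off inputs that have yet to appear, and solve for zero derivatives. This matters most, because a background borrowed from another set produces its own transients.
3. Use a root finder with several guesses, since integration may oscillate and roots may not be unique.
4. Assign the solution wherever those regulators are expressed, then seed the pattern. For segment polarity, ci, ptc and their proteins go everywhere except en cells, where EN represses ci.
5. Leave absent species, and any whose induction you are testing, at zero. Preloading them would assume the answer.
6. Compare steady-state levels with their half-maximal constants, to distinguish sets that cannot hold the pattern from sets that merely miss it.
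7. Report both zero and equilibrated starts on identical sets. The gap depends on the model, steady state only approximates early expression, and a closer start is an easier test.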